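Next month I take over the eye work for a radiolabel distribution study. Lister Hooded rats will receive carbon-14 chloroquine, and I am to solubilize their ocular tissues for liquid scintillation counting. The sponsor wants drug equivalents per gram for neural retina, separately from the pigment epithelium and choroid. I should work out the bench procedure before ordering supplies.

The counter can't tell which tissue a disintegration came from. Chloroquine accumulates in melanin, so if I just tease the eye apart and count, my retinal vial may mostly report the black tissue stuck to it. One part in a hundred, at a hundred times the activity, contributes as much as the retina does.

That puts 10% neutral buffered formalin on my order. Ninety minutes in 2 mL at room temperature gives retina with almost no pigment. I'll cut away the front of the eye, clear the vitreous, ease the retina off and remove any flecks. Heavily speckled pieces won't be counted.

The soak can depress readings, though, and my retinal figures will be estimates because recovery from that layer is unknown. From about three dosed Lister Hoodeds, I'll weigh and count whole posterior cups, one fixed and one fresh per animal, and count the formalin too. Matching weights and totals will let me report no overall bias detected. Any swelling or lost label goes in the sponsor's table next to the fixed-retina results.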